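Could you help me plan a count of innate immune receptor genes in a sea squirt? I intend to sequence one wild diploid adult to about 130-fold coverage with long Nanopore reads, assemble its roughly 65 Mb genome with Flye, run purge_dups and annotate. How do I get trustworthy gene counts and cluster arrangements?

Settle the assembly first, because leftover allelic contigs (haplotigs) inflate counts, and purging cannot rebuild broken clusters. If many survive one purge, align reads uniquely to the unpurged assembly, discard those on flagged haplotigs, and reassemble from scratch. Repeat until none are flagged. Contigs typically lengthen in early rounds.

Pick the round best balancing contiguity and low BUSCO duplication, with completeness intact. Nobody has compared this with re-purging and joining, so require it to beat your re-purged, unjoined draft. Map all reads back, restore discarded reads wherever receptor clusters newly show doubled depth, and then annotate.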